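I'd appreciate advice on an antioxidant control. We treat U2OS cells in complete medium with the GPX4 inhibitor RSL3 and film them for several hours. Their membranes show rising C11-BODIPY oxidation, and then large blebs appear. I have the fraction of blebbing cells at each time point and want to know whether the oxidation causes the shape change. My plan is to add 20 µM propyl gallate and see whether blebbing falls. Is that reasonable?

Most people would begin by adding a radical-trapping antioxidant and looking for protection, and that is right for your experiment.

The approach becomes unreliable when H₂O₂ carries the signal. In starved cells making filopodia, for example, propyl gallate probably turns extracellular superoxide into additional peroxide and boosts the response, so catalase is needed to test dependence. Your trigger, however, is GPX4 inhibition in fed cells. This allows lipid hydroperoxides to accumulate and sustain radical chains in membranes, which propyl gallate can interrupt.

Set up four groups: vehicle, propyl gallate alone, RSL3 alone, and both compounds. Keep the solvents equal and add the antioxidant at the same time as RSL3. Record probe oxidation and blebbing at your existing time points, and repeat on separate days. A short dose series around 20 µM will show whether you are using enough.

If both readouts fall together, you have support for lipid oxidation driving the blebs. Protection by ferrostatin-1, an unrelated lipid radical trap, would be the usual confirmation.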